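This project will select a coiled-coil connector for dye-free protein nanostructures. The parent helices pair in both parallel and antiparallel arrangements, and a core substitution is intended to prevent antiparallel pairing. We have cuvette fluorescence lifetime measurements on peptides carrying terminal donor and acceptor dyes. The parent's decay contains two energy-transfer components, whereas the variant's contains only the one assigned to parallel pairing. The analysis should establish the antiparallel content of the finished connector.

**Primary outcome.** We will report the antiparallel fraction, f, of the dye-free variant. Lifetime amplitudes cannot supply it, because terminal dyes have different neighbors in the two arrangements and may penalize one. That penalty could spare both parent components yet make a feeble substitution appear decisive. Antiparallel pairing might still dominate the finished connector.

**Measurements.** The main comparison will be the variant with and without dyes, both examined by NMR at matched concentration, temperature, buffer and equilibration time. We will first confirm that the arrangements give distinct, quantifiable signals. Both forms of the parent will also be measured, but cannot substitute for the variant because dye and substitution may interact.

**Calculations.** Each sample's odds will be f/(1−f). Dye bias will be labeled odds divided by dye-free odds. The substitution's effect will be variant odds divided by parent odds, both without dyes. Undetected populations will be given as upper limits.

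**Decision.** The size of any bias is unknown for these peptides, so we will borrow no correction factor. Selection will wait for the dye-free variant's measurement.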